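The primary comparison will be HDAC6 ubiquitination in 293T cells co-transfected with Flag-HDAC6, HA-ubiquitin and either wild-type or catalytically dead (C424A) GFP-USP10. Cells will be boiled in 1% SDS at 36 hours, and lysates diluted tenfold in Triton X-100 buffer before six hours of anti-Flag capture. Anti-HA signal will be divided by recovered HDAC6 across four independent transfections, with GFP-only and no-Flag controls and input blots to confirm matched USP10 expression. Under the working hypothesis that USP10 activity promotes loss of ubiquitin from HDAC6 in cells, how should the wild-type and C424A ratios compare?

Let's suppose that we got a misleading ratio with clean controls, and work backwards. The HA signal might belong to something bound to HDAC6, which binds ubiquitin and associates with ubiquitinated proteins. A no-Flag control would miss that. However, boiling in 1% SDS disrupts those interactions, and substantial reassociation after dilution is unlikely. Boiling also inactivates deubiquitinases, so we should not lose chains during the six-hour capture. The remaining 0.1% SDS in Triton is generally compatible with anti-Flag capture, and dividing by recovered HDAC6 handles differences in yield.

Going back further, we might imagine that USP10 acts through another enzyme in the cell. Our controls cannot exclude that, and it is plausible. But our hypothesis says only that USP10 activity promotes ubiquitin loss in cells, so direct and indirect routes predict the same result. An associated enzyme recruited equally by both constructs could narrow the gap, but it would have to do nearly all the work to erase it, which we have no reason to expect with USP10 overexpressed.

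We therefore expect a lower HA-to-HDAC6 ratio with wild-type USP10 than with C424A. Wild type should also fall below GFP alone, while C424A should sit near GFP, or above it if it competes with endogenous USP10. With matched expression, that pattern supports catalysis-dependent loss of ubiquitin from HDAC6 in cells. We would need purified proteins only to make the further claim of direct cleavage.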